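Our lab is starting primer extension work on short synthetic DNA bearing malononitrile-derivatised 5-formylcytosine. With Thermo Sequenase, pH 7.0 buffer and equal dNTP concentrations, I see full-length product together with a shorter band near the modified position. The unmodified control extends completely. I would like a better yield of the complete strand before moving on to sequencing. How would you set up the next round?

Extension products from this template are a mixture, because the enzyme places either A or G opposite the adduct, and those receiving A tend to pause. The adduct's reputation for reading as T suggests adding dATP, but that would feed your shorter band.

Shift the competition towards G by dropping dATP to 37.5 µM and bringing dGTP to 150 µM. Supply 75 µM of each remaining dNTP. In a 10 µL volume, use 3 pmol primer, 4 pmol template and 2 U enzyme, and allow a full two hours at 60 °C.

Run your present mix beside it and compare the proportions of stalled and complete strands. This check matters because the supporting evidence is sparse and qualitative. If the short band stays strong, keep reducing dATP relative to dGTP, stopping before dATP scarcity introduces other bands. It may never vanish entirely, and mass spectrometry can tell you which base was inserted.

Once you add canonical terminators, keep each proportional to its dNTP whenever you adjust the mix. Reoptimise if you change enzyme, pH or template length.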